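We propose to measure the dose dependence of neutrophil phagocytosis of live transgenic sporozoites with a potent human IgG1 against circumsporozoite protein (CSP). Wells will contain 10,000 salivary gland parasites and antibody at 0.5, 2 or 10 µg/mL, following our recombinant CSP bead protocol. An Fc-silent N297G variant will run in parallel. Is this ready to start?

Reviewers usually ask whether uptake really depends on Fc receptors, but your N297G control covers that.

My concern is that a purified stand-in has dictated the doses for an intact target. Binding often benefits from adjacent molecules that a stand-in lacks. One nanobody, for example, recognises two histones as a pair while missing either alone. Your beads may similarly lack the dense array of native CSP, although that explanation is unproven. All three doses probably overshoot, so you could wrongly conclude that concentration hardly matters.

Please revise before starting. Beads can greatly understate potency, losing activity below 100 ng/mL when live sporozoites are still taken up efficiently at 5 ng/mL. Your doses also risk killing parasites directly. Substitute a fivefold series from 125 down to 0.04 ng/mL, check viability at the top dose without neutrophils, and move the range only after seeing the first curve.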